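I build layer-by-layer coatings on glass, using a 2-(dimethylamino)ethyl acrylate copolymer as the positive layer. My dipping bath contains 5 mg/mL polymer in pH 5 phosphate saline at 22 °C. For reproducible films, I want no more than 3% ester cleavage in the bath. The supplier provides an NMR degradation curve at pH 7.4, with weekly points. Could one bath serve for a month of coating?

Plan on replacing it roughly every two days at most. The supplier's curve might suggest that a month is safe if you divide its rate by 250 for the lower hydroxide concentration. For these polymers, however, the real benefit of pH 5 is only about sevenfold at first and twentyfold afterwards. Weekly points also blur the rapid first day.

Your budget is B = −ln(0.97) = 0.030, less any cleavage already present. Dividing by an approximate initial constant of 0.016 per day gives 1.9 days. Composition can change that figure, so measure your own bath.

Take spectra immediately, several times on the first day and daily for at least a week, checking that the pH holds. With x as the fraction cleaved, fit −ln(1 − x) to an early slope k1 and a later slope k2, changing at time t1. Use their upper confidence bounds. The bath lasts B/k1 if B ≤ k1·t1, and otherwise t1 + (B − k1·t1)/k2. Confirm the date with a second bath.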